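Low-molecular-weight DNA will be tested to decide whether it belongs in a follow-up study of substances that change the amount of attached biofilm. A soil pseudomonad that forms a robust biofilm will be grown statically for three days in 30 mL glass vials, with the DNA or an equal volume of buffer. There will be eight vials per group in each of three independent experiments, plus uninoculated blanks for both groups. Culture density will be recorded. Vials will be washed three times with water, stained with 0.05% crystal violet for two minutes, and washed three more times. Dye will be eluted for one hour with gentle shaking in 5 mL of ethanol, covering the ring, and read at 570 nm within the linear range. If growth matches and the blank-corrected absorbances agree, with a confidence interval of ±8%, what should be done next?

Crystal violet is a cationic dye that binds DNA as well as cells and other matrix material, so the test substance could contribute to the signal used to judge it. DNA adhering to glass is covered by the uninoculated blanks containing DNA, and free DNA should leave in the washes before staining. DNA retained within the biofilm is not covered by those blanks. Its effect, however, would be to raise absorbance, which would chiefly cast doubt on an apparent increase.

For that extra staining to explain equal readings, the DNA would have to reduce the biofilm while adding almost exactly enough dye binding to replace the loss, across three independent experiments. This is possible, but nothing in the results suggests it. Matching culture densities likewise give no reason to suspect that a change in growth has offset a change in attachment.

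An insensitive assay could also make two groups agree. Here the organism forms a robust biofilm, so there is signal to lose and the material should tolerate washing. A film that holds together may also hold on to its stain. Limited experimental evidence supplies a warning that the design alone would not: ethanol can leave crystal violet on the glass, and more can remain when the biofilm has grown with low-molecular-weight DNA. Whether that happens with this strain is unknown. If it does, vials carrying different amounts of dye could yield matching extracts, and neither linear readings nor a narrow interval would expose the difference.

The next step is to measure what stayed behind in the same vials. After the ethanol is drained, all of them, blanks and apparently clean ones included, should be eluted for an hour in 5 mL of 10% acetic acid and read at 570 nm against acetic acid. Both fractions should be compared between groups and reported.

Extra dye in the treated group's second fraction would keep the DNA on the list, although an independent cell measurement would be needed because retained DNA also stains. Negligible or closely matching residues would justify dropping it. The decision should wait for that additional hour of work.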